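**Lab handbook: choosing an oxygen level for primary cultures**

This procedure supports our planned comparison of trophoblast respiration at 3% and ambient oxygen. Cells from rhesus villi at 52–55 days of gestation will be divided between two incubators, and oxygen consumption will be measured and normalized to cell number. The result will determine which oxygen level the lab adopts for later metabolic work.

The usual approach is to keep the first few trypsin digests and verify them with cytokeratin 7 (CK7), but that accepts a mixed culture as pure. From these villi, digests 1–3 give about 40% CK7-positive, vimentin-negative cells after Percoll and plating, and about half are double-positive cells of unsettled identity. Digests 4–8 give more than 90% CK7-only cells. Because respiration is summed over the well, a mixture leaves us unsure whose oxygen response we measured.

1. **Mince the villi and wash in PBS.** This exposes the tissue and removes blood.
2. **Digest twice for 10 min at 37 °C without agitation, using 0.1% trypsin and then 0.2%.** Remove the supernatant after every round so that harvests stay separate.
3. **Digest six more times at 37 °C in 0.2%, agitating for 30 min each.** Do not cut this short to avoid stroma. Vimentin-only cells make up about 1% of early and late cultures alike.
4. **Pool harvests 4–8 only.** This choice is what makes the culture uniform.
5. **Add serum to 10% and pellet at 1000 rpm for 5 min at 4 °C.** Serum stops the trypsin.
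6. **Resuspend in medium, filter through four layers of gauze and two of nylon mesh, and repellet.** Filtering removes fragments.
7. **Spin on a 30%/65% Percoll step gradient at 1600 rpm for 20 min, then wash the interface cells.** This reduces debris and red cells. Record the rotor, since the recipe gives no g-forces.
8. **Count viable cells and plate equally on collagen, including a staining well.** Both oxygen groups need the same starting material.
9. **Stain for CK7, vimentin and nuclei together at 24 h.** Only the combination reveals double-positive cells.

When there are enough cells and about 90% or more are CK7-only, assign the plates to the two incubators.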